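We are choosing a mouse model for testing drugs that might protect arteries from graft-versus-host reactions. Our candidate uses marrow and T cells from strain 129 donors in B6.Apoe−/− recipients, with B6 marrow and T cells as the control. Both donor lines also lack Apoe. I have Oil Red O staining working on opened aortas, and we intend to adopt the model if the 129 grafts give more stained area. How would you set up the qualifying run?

Change the acceptance rule, because it could reject a useful model or approve a useless one. Switching donors changes the inherited traits of plaque macrophages as well as the mismatch. With a resistant donor such as BALB/b, that can apparently leave plaques smaller than in syngeneic controls despite harmful T cells.

1. Transplant 129 marrow with and without 129 T cells. Marrow alone causes little graft-versus-host disease, so this is your deciding comparison.
2. Include the same pair from B6 donors to check whether matched T cells also add plaque.
3. Compare the two marrow-only groups to gauge the donor effect.
4. Fit plaque area against donor, T cells and their interaction. Adopt the model if adding 129 T cells increases plaque, and does so more than adding B6 T cells.

Section the roots too, measure lipoproteins, and confirm similar weights and survival. Support for this approach comes from early lesions with BALB/b donors and Ldlr−/− hosts, and laboratories disagree, so verify it in your pairing before starting any drug work.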